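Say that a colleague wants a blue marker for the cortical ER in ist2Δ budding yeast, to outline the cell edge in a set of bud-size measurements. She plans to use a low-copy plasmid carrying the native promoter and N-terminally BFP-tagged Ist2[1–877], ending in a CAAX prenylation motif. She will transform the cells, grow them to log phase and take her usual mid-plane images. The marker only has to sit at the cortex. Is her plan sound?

Her plan is sound. The construct that calls for care is BFP-tagged Ist2 that simply stops at residue 877, with nothing to replace its plasma-membrane-binding end. In ist2Δ cells, that protein mislocalizes and looks aggregated instead of spreading through the ER. Labs have had differing results with it, so anyone using the bare truncation should first image it beside full-length Ist2.

Her construct, however, ends in a CAAX motif. The mislocalization comes from losing membrane attachment at the C-terminus, and the lipid added at that motif supplies a new attachment. Although this anchor is unrelated to the natural one, it restores normal localization.

It also suits her purpose. CAAX fastens the tail to the plasma membrane, which would defeat an attempt to spread Ist2 over the general ER, but the cortex is exactly where she wants her signal. Her measurements depend only on the marker's position and make no claim about lipid transport.

She should transform the cells, take the images and measure the buds as planned.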